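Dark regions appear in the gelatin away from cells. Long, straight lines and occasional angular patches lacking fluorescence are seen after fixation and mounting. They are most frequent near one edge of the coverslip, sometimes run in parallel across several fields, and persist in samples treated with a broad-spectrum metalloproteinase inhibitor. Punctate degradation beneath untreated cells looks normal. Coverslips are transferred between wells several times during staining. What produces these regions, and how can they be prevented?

These are almost certainly handling scratches. Forceps or pipette tips score straight lines and lift angular flakes of gelatin, usually near the edge being gripped. Their shape and persistence with inhibitor argue against proteolysis.

Fix and stain in the original well, adding liquid gently down the wall and keeping the aspirator off the glass. Lift each coverslip once, by its rim, with fine forceps, then lower it onto mountant without sliding. Glass-bottomed dishes avoid transfers altogether.

If marks persist, inspect coverslips before plating and again before mounting to find the damaging step. Early marks point to scraping or drying during coating.

Existing samples remain usable. Image centrally and exclude damaged regions by the same rule in every condition.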